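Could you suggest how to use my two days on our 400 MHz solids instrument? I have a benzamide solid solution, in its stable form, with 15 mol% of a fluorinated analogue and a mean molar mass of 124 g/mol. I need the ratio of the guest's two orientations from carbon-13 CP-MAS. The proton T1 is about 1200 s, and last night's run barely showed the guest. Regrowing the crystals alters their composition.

Add 1.8 mg of anhydrous CuCl2 per 100 mg of powder (1.6 mol%) and ball-mill it dry for 30 minutes at 30 Hz. Even without entering through crystallization, paramagnetic copper can bring T1 near 1 s. Untreated, your two days buy only about 110 scans.

Survival of the form is not guaranteed, so compare diffraction before and afterwards, including peak positions. If anything changes, mill a fresh portion more gently. Remeasure T1, recycle at 1.3 times that value, and average overnight. Cross-check the ratio against an undoped crystal's refinement, since milling could shift it.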